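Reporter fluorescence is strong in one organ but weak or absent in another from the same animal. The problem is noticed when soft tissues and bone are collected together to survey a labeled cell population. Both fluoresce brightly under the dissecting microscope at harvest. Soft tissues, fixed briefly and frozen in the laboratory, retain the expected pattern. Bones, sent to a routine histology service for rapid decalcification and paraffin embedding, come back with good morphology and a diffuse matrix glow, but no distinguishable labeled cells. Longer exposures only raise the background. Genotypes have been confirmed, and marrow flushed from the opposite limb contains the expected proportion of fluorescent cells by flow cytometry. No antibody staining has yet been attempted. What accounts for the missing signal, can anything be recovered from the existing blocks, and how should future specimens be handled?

The bone processing almost certainly destroyed the fluorescence. Rapid decalcifiers usually contain strong acid, which denatures fluorescent proteins, and paraffin processing adds solvents and heat. The diffuse glow is matrix autofluorescence, so longer exposures cannot help.

Native fluorescence is unlikely to return, but the protein may still be detectable with antibodies. Ask the service which decalcifier was used, since prospects are better after formic acid than after hydrochloric or nitric acid. Try a paraffin-validated anti-GFP or anti-RFP, as appropriate, comparing no retrieval with citrate at pH 6 overnight at 60 °C, which detaches fewer sections than boiling. Use a peroxidase block and polymer HRP detection with DAB to bypass autofluorescence. Include reporter-negative bone and paraffin-embedded positive soft tissue. If only the soft tissue stains, acid damage is likely and new specimens are needed. RNA in situ hybridization is a poor fallback because acid also degrades RNA.

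Future bones should be processed as follows:

1. Remove muscle and fix in 4% paraformaldehyde at 4 °C for between four hours and overnight, depending on size. Protect from light throughout.
2. Wash in PBS and decalcify in 10 to 14% EDTA, pH 7.4, at 4 °C with rocking. Use at least 20 volumes and change it every day or two. Adult mouse long bones generally need 3 to 14 days and are ready when pliable.
3. Wash again, equilibrate in 30% sucrose overnight, and freeze in OCT.
4. Cut 10 to 20 µm sections onto adhesive slides, counterstain with DAPI, and use an aqueous mountant.
5. Carry a piece of positive soft tissue through the same solutions, checking it after each step to locate any signal loss.

When speed or intact mineral matters, cut undecalcified frozen sections using Kawamoto tape. If paraffin morphology is essential, request EDTA decalcification in writing and plan on antibody detection from the outset.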